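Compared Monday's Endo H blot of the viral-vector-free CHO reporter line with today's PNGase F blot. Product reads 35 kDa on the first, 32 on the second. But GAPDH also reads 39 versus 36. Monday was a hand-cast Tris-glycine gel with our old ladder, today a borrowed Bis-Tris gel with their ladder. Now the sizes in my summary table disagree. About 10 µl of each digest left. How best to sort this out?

Run the two leftover digests side by side on one gel with one ladder. GAPDH moved by the same 3 kDa as your product, so the disagreement almost certainly comes from the gel systems and ladders. Prestained markers in particular have different apparent sizes in Tris-glycine and Bis-Tris. Your product sits 4 kDa below GAPDH on both blots, which suggests that the two digests really run close together.

I'd use a 12% gel in whichever system you'll keep using. Load about 5 µl of each digest if your earlier signal allows, saving the rest for a second try, and match the sample buffer and final volumes. Put them in adjacent lanes with untreated lysate alongside and the ladder on both sides. Probe for the reporter first, or use two fluorescence channels, because GAPDH is close enough to confuse the bands.

If the products line up and both sit below untreated, the reporter is Endo H sensitive and you can report one size. An Endo H band just above the PNGase F product and clearly below untreated also fits full sensitivity. Endo H leaves one GlcNAc per site, and even at about 0.2 kDa, one can sometimes visibly slow a protein this size. That depends on the protein and gel, so check that any small gap repeats with thin, evenly loaded bands. If the Endo H product is a whole glycan higher (roughly 1 to 2 kDa or more) or matches untreated while GAPDH is level, some glycans are probably resistant or the digest was incomplete. A fresh digest with more enzyme and an RNase B control would distinguish those.

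For the table, use the apparent sizes from the new blot and note the gel, running buffer and ladder. Check the manufacturer's chart for the marker values in that system, including MES versus MOPS for Bis-Tris, since using the wrong chart could explain much of the gap. If the leftovers give too little signal, digest fresh lysate with both enzymes in parallel. Until then, list each original value with its gel system and GAPDH reading rather than subtracting 3 kDa from one.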